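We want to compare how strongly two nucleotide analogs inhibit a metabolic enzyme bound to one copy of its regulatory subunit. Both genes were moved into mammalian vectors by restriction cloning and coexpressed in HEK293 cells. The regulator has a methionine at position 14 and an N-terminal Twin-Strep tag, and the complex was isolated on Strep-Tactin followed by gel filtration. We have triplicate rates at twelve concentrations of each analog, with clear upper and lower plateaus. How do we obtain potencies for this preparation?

Fit ordinary dose-response curves and compare their midpoints. The justification follows from which molecules reach the assay.

Leftover cloning bases can be a concern when an untagged regulator is collected through its partner. A chain starting at an internal methionine may then copurify and contribute unregulated activity. Here the resin binds the regulator's own N-terminal tag. Any chain starting at residue 14 would lack that tag, and with one regulator per complex it could not accompany a tagged copy. The purification has already selected intact termini, so this comparison needs no recloning or deletion control.

For one inhibitory site, with inhibitor in excess over enzyme, the occupied fraction at concentration c is c/(K + c). If free complex works at rate T and occupied complex at rate B, averaging gives:

v = B + (T − B)/(1 + c/K).

Fit each analog by nonlinear regression, adding a Hill slope if the residuals require it. Report K as the IC50 and 1 − B/T as maximal inhibition, with confidence intervals, stating the substrate concentration and the tagged construct used.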